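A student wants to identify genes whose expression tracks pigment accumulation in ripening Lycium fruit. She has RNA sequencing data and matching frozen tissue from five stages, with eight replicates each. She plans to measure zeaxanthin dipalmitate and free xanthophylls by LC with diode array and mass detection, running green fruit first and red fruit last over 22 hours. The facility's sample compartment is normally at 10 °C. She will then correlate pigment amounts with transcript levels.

Question 1. Which change matters most for her gene list, and why?

Answer. She should raise the compartment to 20 °C. Cooling seems protective, but this very apolar diester can lose half its signal or more during a long, cold wait, even in a solvent containing methyl tert-butyl ether (MTBE). Her richest samples wait longest, so accumulation could appear to level off or reverse, favoring the wrong genes. Crystallization is the likely, though unproven, explanation. An antioxidant handles oxidation but cannot prevent this loss.

Question 2. How should she prepare the samples?

Answer. She should use 2:1 ethanol:hexane containing 0.1–0.2% butylated hydroxytoluene, at about 80 mg of fresh tissue per mL, since heavy loading saturates the solvent. After partitioning with water and hexane and extracting again with hexane, she dries the extracts under nitrogen for storage at −20 °C. Immediately before the run, the residue from 50 mg of tissue receives 0.3 mL of MTBE to dissolve it, then 0.6 mL of ethanol, and is filtered. Ripe samples dominated by the diester also need a tenfold dilution to keep the detector in range.

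Question 3. What must she establish before calculating correlations?

Answer. She needs stability first and repeatability second. From the moment of loading, she injects her most concentrated red extract hourly for 22 hours. A line fitted to each compound's area against time gives drift, in percent per hour, as 100 × slope / intercept. A falling diester beside steady free xanthophylls suggests precipitation, and the same fall at 450 nm makes ionization an unlikely culprit. If warming to room temperature and mixing restores the peak, she should use a warmer compartment, dilute, or increase MTBE within the limits of peak shape. Once the trend disappears, she derives separate drift and scatter limits from her own injections, since scatter may be several times the customary 5%.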